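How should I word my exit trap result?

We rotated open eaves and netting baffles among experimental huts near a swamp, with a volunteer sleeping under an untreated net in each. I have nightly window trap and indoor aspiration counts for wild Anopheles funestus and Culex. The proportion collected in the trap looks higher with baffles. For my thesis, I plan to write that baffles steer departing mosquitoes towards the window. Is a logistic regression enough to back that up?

No. That regression tests the share, T/(T+R), where T is the trap count and R is the room count. The share rises whenever R falls proportionally more than T, and it can gain about 20 points even while the trap catches fewer mosquitoes. Your baffles sit across the way in, so they could be lowering R by keeping mosquitoes out. Neither rotation nor a small P value distinguishes that from steering.

Do this before writing your sentence.

1. Make a table of T, R and T+R per hut-night under each configuration. Keep Anopheles and Culex apart, as they may respond differently.

2. Model each count, for example with negative binomial regression, including hut, volunteer and date. Extract the baffled-to-open ratios and their confidence intervals. This step matters most, because the ratio for T tells you whether the trap caught more.

3. Split the change into its parts. With pooled counts, the share's odds ratio is the trap ratio divided by the room ratio. An unchanged trap catch with a halved room count doubles the odds, exactly as a doubled trap catch with an unchanged room count would.

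4. Choose your wording. If T increases and the total is maintained or grows, steering is plausible. If T is flat or down and R is down, write, "The share rose because fewer mosquitoes were found in the room, with no demonstrated increase in capture." A smaller total despite obstructed exits points towards restricted entry, but call that possible, since you did not measure entry.

Give any percentage calculated against control huts the same treatment, because baffling the controls changes that denominator too. For expected performance, quote the configuration most like local houses and mention that escapees went uncounted.

The evidence for this effect is slim and other labs report mixed results, so use your table to see whether it occurs at your swamp. A wide interval for T may still leave room for a real gain.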